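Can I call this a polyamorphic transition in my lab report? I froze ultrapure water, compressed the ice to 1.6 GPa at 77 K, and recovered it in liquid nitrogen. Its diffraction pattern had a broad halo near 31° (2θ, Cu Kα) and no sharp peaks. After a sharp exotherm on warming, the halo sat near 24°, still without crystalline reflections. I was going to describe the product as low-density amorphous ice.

Yes, go ahead. Such evidence becomes ambiguous when enough solute is present for a solute-dominated glass to relax and imitate water's transition. You would then need to check whether the pressure-annealed dense glass retains its own lower glass transition. Your sample is ultrapure water, so that cause is absent, and conversion from high-density to low-density amorphous ice is the standard interpretation. Report the exotherm, both halo positions and your heating rate. If you later add salt, check a concentration series yourself, since labs disagree on where relaxation takes over.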